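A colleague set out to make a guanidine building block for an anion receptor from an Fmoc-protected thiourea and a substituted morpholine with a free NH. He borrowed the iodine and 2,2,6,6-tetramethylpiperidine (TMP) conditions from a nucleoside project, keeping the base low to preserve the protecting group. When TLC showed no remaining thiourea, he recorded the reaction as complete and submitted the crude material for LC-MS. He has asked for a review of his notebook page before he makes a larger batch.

Thiourea disappears as soon as iodine and base convert it into a carbodiimide, whichever nucleophile captures it afterward. The TLC therefore shows activation without proving coupling. This flask held two secondary amines, and TMP, hindered as it is, competes with a morpholine NH. Its adducts should be expected as the main side products. Keeping the TMP low still leaves that competitor present.

The important correction is to replace TMP with plenty of N-ethylmorpholine (NEM). This mild tertiary amine cannot give a stable guanidine, and a large excess increases the yield while Fmoc stays on. DABCO also promotes coupling but makes a dark brown precipitate with iodine. The repeat should go as follows.

1. Dissolve 0.11 mmol of the amine in 2–4 mL of dry dichloromethane.
2. Add 30 mg of iodine (0.12 mmol).
3. Add 127–253 µL of NEM (1–2 mmol).
4. Add 0.10 mmol of thiourea last.
5. Stir at room temperature, sample at 15, 30 and 60 minutes, and continue until the thiourea is consumed.
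6. Evaporate, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.

He should then assign both the old and new LC-MS traces by neutral mass. The desired guanidine equals thiourea plus amine minus 33.99 Da. The TMP adduct lies 107.16 Da above the thiourea, and the urea from water lies 15.98 Da below it. Any species that has lost Fmoc is lighter by 222.07 Da.

The amounts, sampling times and wash are suggested starting points. Support for the method comes from morpholino nucleosides, so his amine needs a pilot. Before scaling up, he should try about 5, 10 and 20 equivalents of NEM in small reactions and adopt the loading where the yield stops rising. The nucleoside project can keep TMP for any primary amines.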